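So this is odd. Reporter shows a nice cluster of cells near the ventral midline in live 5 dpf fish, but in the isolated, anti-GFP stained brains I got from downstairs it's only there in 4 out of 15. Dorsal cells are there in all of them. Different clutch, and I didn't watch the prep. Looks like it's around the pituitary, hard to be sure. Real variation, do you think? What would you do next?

My bet is that the cluster was lost during isolation. The pituitary sits beneath the hypothalamus on a delicate attachment and readily stays with the skull base when the brain is lifted out, sometimes taking nearby hypothalamus with it. That would explain an all-or-nothing ventral loss, while the dorsal cells show that the antibody worked.

First, look at the underside of the 15 brains you have, ideally with DAPI. If the four positives carry a small midline lobe that is missing or torn in the other eleven, you have your answer. Ask downstairs how they removed the brains, whether they screened them live, and whether they kept the leftover heads, since the cells may still be in there. Brains can also be freed in bulk by trichloroacetic acid (TCA) fixation, brief collagenase digestion and swirling. The head falls apart, so the pituitary could plausibly come away too.

Then image about 20 larvae live at 5 dpf, preferably from the same parents as their batch, and keep them individually. Fix half in 4% formaldehyde overnight at 4°C and stain as intact heads, and have half fixed and isolated exactly as before, keeping the remnants. A cluster seen live that vanishes only after isolation settles it. Permeabilize the intact heads well, bleach them if the eyes obscure the view, and image from the ventral side.

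If the tissue is present but unlabelled, consider poor antibody access or fixation, and check for residual native GFP, though don't expect any after TCA. I'd only believe real variation if the cluster is also missing in some live fish, in which case compare staging and individual parents for transgene variegation or multiple insertions.

For future work, use intact heads or sagittal cryosections of whole heads, which preserve the pituitary in place. A pituitary marker such as pomca or prolactin would confirm where the cells are. Meanwhile, treat those eleven brains as unscorable for this cluster.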